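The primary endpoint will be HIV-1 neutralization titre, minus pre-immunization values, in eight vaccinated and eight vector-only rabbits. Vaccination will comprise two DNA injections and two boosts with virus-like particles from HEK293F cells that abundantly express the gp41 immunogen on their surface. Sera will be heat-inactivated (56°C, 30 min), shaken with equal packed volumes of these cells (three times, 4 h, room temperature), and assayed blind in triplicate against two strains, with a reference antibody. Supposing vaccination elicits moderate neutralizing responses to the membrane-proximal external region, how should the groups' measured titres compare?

The two groups will probably look alike, with baseline-subtracted titres near zero, even though vaccination worked. As written, the absorption step removes the antibodies we want to measure.

The absorbing cells display the same gp41 immunogen as the particles used for boosting. Antibodies raised against its membrane-proximal external region (MPER) will bind those cells and be discarded with the pellet. Three long rounds with equal packed volumes should strip out most of a moderate response. Some MPER antibodies also bind lipid, which might add to the loss, but that interaction is generally weak compared with specific binding to the displayed epitope.

Blinding, triplicates and baseline subtraction cannot recover lost antibody. The reference antibody will still neutralize normally if it bypasses absorption, making the false negative look trustworthy.

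Absorption is still worthwhile, because particles from human cells elicit anti-cell antibodies that can interfere with neutralization assays. We will therefore use parental HEK293F cells lacking gp41, treating all pre-immune and immune sera identically. We will also carry pre-immune serum spiked with an MPER antibody such as 4E10 through the procedure to measure recovery, including any loss to membranes. With good recovery, vaccinated rabbits should show moderately higher titres than controls against susceptible strains. A negative result after absorption on gp41-expressing cells cannot be read as vaccine failure.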